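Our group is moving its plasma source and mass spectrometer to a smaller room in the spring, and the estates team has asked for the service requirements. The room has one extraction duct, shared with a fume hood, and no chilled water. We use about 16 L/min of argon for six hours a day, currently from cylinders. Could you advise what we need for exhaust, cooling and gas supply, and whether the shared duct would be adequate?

I would ask for a dedicated extract, a recirculating chiller and a liquid argon supply. The shared duct is unlikely to be adequate, because sash movements change the draw and can disturb the plasma or trip its interlock. It is acceptable only if estates can demonstrate constant flow at all sash positions, no backflow and unaffected hood containment.

These are planning figures, to be confirmed against the manufacturer's site preparation guide:

- For exhaust, allow roughly 200 to 600 m³/h through heat-resistant ducting with a damper, plus make-up air. Vent the roughing pump into it too.
- For cooling, an air-cooled chiller of 2 to 3 kW at about 20 °C needs no building water. Put it outside the room if possible, or allow around 5 kW of air conditioning to hold the room within 2 °C.
- Your argon use is about 5.8 m³ a day, or three large cylinders a week. A 200 L dewar should last three to four weeks. Specify at least 99.996% purity, about 6 bar and 25 L/min capacity. If use is intermittent, cylinders on an automatic changeover avoid boil-off losses.

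Request an oxygen depletion assessment and alarm, and store the argon outside if you can, as a leak in a small room can cause asphyxiation. Include dedicated circuits for the instrument and chiller, and measure the doorways.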